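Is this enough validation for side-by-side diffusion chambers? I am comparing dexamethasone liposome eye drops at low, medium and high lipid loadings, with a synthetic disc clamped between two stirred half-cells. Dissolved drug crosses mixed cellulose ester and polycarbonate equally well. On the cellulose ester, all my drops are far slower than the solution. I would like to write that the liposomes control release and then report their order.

Showing that solution is fast and formulations are slow is the customary argument, but a disc that interacts with liposomes produces exactly that pattern. The interference can grow with lipid loading, so discs that agree on dissolved drug can disagree about which drop is slowest. Turning the cell sideways does not remove that contact.

Complete the grid by running every drop, particularly the high-lipid one, on both presoaked materials at one pore size. Use around six replicates and include drug dissolved at the same concentration in your vehicle. Correct cumulative transfer for the samples removed, then obtain rates and lags with the same fitting model throughout. Cut up the used discs, give them 15 minutes of sonication in ethanol and quantify dexamethasone, checking recovery with spiked discs.

For each drop, compute the ratio of its two rates and a confidence interval. If the ratios differ beyond replicate noise or the order reverses, at least one disc contributes. Rule out one that holds more drug while giving later, slower transfer. Before accepting the other, confirm low retention and short lags at every loading, and check the receiving chamber for lipid.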